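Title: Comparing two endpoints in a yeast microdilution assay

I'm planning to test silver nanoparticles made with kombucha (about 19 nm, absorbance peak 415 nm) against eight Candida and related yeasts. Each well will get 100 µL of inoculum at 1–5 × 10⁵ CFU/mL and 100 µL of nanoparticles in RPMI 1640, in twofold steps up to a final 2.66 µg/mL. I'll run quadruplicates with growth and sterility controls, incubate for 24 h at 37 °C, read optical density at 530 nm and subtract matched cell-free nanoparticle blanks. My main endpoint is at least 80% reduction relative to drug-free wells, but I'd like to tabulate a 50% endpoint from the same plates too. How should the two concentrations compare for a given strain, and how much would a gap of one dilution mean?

Both endpoints come from the same inhibition curve, and any well showing at least 80% reduction also shows at least 50%. The 50% concentration must therefore be equal to or below the 80% concentration. Their separation depends on steepness, and silver usually takes yeasts from substantial growth to little growth over a narrow range, with less trailing than azoles.

One possible distortion is that nanoparticles aggregate or dissolve differently with cells present, making the cell-free blank imperfect. At no more than 2.66 µg/mL, and well away from the 415 nm peak, their absorbance should be roughly a few hundredths at most, with the mismatch smaller still. Moving a well from 50% to 80% inhibition takes 30% of the control signal, or 0.15 for a control reading of 0.5. Blank error could thus tip a borderline well but should not create a wide gap, unless a slow strain has barely grown by 24 hours.

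The other limitation is the low top concentration. A less susceptible strain might reach 50% inhibition without reaching 80%. Its main endpoint should then be recorded as greater than 2.66 µg/mL, leaving the size of the gap undetermined without changing the order.

For strains with both endpoints in range, expect the 50% value to be the same as the 80% value or one twofold dilution lower, occasionally two. A one-dilution gap means little: values of 0.665 and 1.33 µg/mL, for example, show only that inhibition at 0.665 fell between 50% and 80%. The true thresholds could lie very close together on either side of that concentration, and one step is within ordinary microdilution variation. It is not evidence of tolerance and says nothing about killing. A consistent gap of two or more dilutions would be a reason to inspect the full curve for a shallow response or trailing.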